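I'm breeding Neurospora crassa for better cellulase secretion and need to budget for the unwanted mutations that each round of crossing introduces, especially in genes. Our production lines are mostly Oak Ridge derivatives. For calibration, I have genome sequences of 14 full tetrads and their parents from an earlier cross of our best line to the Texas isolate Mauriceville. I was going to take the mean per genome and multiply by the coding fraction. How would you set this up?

Base the budget on your production parent's chromosomes alone. Mauriceville (FGSC 2225) carries a mutant rid and performs very little repeat-induced point mutation (RIP). A competent mate doesn't make up for that, so your mean would forecast only about half the mutations of a cross between two proficient lines.

Start by using the polymorphisms around each 2:2 mutation to identify its parent, scoring it once per ascus. Plant simulated mutations in duplicates, their 400 bp flanks and everything else, and divide each real count by the corresponding recovery fraction. Each parent's corrected sum divided by 14 is its rate. Keep Mauriceville's out of the forecast.

Next, confirm that your line is competent: its new mutations should be mainly clustered C-to-T or G-to-A changes in duplicates. Check rid in the other breeding parents too, and pilot any untested ones. Even proficient lines differ considerably, so one cross gives only a provisional budget.

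Finally, count coding mutations directly. RIP concentrates in gene-poor repeats, so multiplying by the coding fraction can exaggerate the coding count roughly tenfold.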